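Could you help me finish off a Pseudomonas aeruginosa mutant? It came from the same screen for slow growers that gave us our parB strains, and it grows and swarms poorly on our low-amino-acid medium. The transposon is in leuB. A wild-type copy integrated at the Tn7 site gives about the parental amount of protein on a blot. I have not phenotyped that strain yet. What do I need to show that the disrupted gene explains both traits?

Dismissing your added copy as an inadequate test, by analogy with the parB strains, would cost you an unnecessary round of allelic exchange. With parB, an integrant can stay defective despite normal-looking protein levels, probably because partitioning depends on a close balance of ParA and ParB. That is why those mutants call for repair of the native locus. Your insertion is in leuB, which encodes a leucine biosynthetic enzyme, and modest changes in its dose are ordinarily tolerated. Standard complementation is appropriate.

Compare the parent, the mutant, the complemented strain and the mutant carrying an empty Tn7 element. Start from independent colonies, wash the inocula to remove carried-over nutrients, and follow growth in your screening medium. Score swarming separately on a single batch of plates. Include a leucine-supplemented set, which should relieve defects caused by leucine shortage.

If the added gene restores both traits and the empty element does not, attribute them to loss of leuB. If either persists, check the construct and consider polarity or a second mutation in the usual way.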